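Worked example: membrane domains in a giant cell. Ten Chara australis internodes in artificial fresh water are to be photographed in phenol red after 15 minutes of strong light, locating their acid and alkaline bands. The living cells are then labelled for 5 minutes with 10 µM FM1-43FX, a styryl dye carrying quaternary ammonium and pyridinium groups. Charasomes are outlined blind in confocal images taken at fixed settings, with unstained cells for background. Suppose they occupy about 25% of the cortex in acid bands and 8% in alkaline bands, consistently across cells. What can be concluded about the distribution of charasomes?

Let's start with what FM dyes were developed on: animal nerve terminals, where the dye reaches bare membrane evenly, at a steady pH, and lights up on entering lipid. Our cell has a wall and a surface pH that varies by several units, so we should check whether those assumptions survive.

Could we simply be staining acid bands better? The dye's quaternary ammonium and pyridinium groups keep their charge whatever the pH, so it doesn't accumulate by acid trapping as a weak base would. Its aniline nitrogen protonates only in fairly acidic conditions, which would dim the acid bands if anything. Pumping changes local surface conditions, but it doesn't drive the dye's insertion into lipid. We are also measuring the area of discrete structures, which stand out because they contain tightly folded membrane. To turn an even distribution into 25% versus 8%, poor staining would have to hide two thirds of the charasome area in alkaline bands. Modest brightness differences could shift outlines, but are unlikely to do that.

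What about access? The wall binds cations, and alkaline bands can collect carbonate. However, Chara australis has no covering of cortical cells, usually calcifies little, and has a wall porous to small dyes. Five minutes of labelling also keeps the signal mainly at the surface.

So we can conclude that charasomes are unevenly distributed, covering about three times as much cortex in acid bands as in alkaline bands. That fits a role in proton export and carbon uptake, although the association alone doesn't show that they cause the banding.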